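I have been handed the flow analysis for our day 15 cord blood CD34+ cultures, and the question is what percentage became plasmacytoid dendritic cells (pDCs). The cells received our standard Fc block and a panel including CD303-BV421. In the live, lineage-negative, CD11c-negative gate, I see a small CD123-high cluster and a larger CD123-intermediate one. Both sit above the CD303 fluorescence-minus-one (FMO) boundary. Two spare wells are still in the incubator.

My first instinct is to add both clusters, but that could overcount severalfold. Intermediate cells can bind the antibody nonspecifically, probably through CD64, despite ordinary blocking. My FMO contains no CD303 antibody, so it cannot show this.

I'll split the spare cells and compare our block with purified human IgG plus TruStain FcX, incubating for 15 minutes at room temperature and staining without washing. If the intermediate signal collapses while the CD123-high signal holds, I'll count only CD123-high CD303-positive cells. If it persists, I'll check CLEC4C mRNA in sorted cells before believing it.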